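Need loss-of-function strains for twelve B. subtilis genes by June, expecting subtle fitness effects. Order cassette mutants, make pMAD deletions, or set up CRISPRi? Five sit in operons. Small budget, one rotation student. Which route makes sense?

Order the cassette mutants. The Bacillus Genetic Stock Center distributes the BKE (erythromycin) and BKK (kanamycin) collections cheaply, covering nearly all nonessential genes in 168.

Move each into your own parent by transforming with a little genomic DNA, selecting on 5 µg/ml kanamycin for BKK, since background differences could swamp subtle effects. Then remove the cassette using the Cre plasmid pDR244, which you should order with them. Select at 30°C on 100 µg/ml spectinomycin, cure at 42°C, and confirm loss of both resistances and the deletion by PCR. The small in-frame scar largely avoids polarity in your five operon genes, but do all twelve to remove marker costs too. Allow the student six to eight weeks, and keep two independent isolates of each.

Save pMAD for genes where the library deletion removes a neighbour's promoter, ribosome binding site or overlapping coding sequence. CRISPRi makes sense only for essential genes here, as knockdown is partial and also affects operon neighbours.

Measure fitness by competition against a marked parent over 30 to 50 generations, with about six replicates, because growth curves tend to miss differences of a few percent. Include unmarked versus marked parent as your baseline, and complement any hits at amyE.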